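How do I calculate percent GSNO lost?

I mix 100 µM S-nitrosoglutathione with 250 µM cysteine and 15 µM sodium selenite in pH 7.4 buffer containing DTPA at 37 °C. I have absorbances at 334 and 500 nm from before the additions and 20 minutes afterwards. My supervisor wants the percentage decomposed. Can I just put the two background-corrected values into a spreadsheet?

Those readings cannot give you that percentage, so repeat the run as a time course. In a mixture like yours, GSNO is probably gone in about five minutes. Secondary products then push the absorbance back up to a steady level, and subtracting A500 does not cancel them. Your starting signal is only about 0.09 in a 1 cm cell, so a finished reaction can look half finished.

Scan GSNO alone, add selenite followed by cysteine, and collect 250–600 nm spectra every 30 seconds for 30 minutes. Plot A = A334 − A500, find its lowest point, and calculate:

Percent decomposed = 100 × (A_start − A_min)/A_start.

Report when that minimum occurs. If the trace climbs afterwards, call your percentage a lower bound, because products may start forming before the GSNO runs out. Check whether the 334 nm band has vanished at the minimum, and look for rising uncorrected absorbance near 480 nm, which signals products.

Cysteine plus selenite without GSNO will reveal product absorbance too, but do not assume you can subtract it, since GSNO may change what forms.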